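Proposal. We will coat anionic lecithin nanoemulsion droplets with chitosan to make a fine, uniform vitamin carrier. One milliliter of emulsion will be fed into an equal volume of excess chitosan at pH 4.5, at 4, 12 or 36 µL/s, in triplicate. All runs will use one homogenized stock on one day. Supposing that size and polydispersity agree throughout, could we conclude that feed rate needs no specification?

Review. Variation between emulsions is the obvious objection, but the single stock disposes of it. My concern is that untreated material keeps entering a vessel where treated material has acquired the opposite charge. Such mixtures tend to clump, and the clumping can level off once the feed is slow enough to give it ample time.

The shortest feed here lasts about 28 seconds. Droplets made positive by chitosan could be gathering up negative newcomers in every run, so agreement might mean three equally oversized products. You would then leave unspecified a step that could improve the carrier. The evidence is thin, coming from one liposome formulation with an inferred mechanism, so please check it in your emulsion.

As written, the design supports a conclusion only between 4 and 36 µL/s. Add triplicates at about 250 µL/s and as a single rapid injection into vigorously stirred chitosan, and compare all with uncoated droplets. Drop the specification only if these also bring no reduction in size or polydispersity. For any remaining aggregation, vary chitosan downward as well as upward at a fixed rate, because too little permits clumping while more can broaden the distribution.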